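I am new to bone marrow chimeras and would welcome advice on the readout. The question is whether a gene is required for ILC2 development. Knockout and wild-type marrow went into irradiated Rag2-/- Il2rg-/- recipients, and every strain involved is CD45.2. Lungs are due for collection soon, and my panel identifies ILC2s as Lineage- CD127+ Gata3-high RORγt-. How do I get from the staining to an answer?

An "ILC-deficient" mouse can still have a small set of immature lung cells matching your definition. Since your strains share CD45.2, these would be counted as graft output. That hardly affects a strong wild-type reconstitution, but it could conceal total failure of the knockout.

What sets these host cells apart is that they lack ST2 and CD25, so make positivity for both your final gate. Set it using hosts given the same irradiation but no marrow. If you have none, prepare a matched cohort that includes them. Findings differ among labs, and the little evidence available concerns unirradiated mice, so only this control reveals your background.

Once the gate is nearly empty in those animals and plainly filled in wild-type recipients, compare knockout numbers and percentages with both. Check B or T cells to show that the marrow took. A clear excess of ST2+ CD25+ cells over background supports development without the gene. Gata3-high cells missing those markers leave the question open, so sort and genotype them.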